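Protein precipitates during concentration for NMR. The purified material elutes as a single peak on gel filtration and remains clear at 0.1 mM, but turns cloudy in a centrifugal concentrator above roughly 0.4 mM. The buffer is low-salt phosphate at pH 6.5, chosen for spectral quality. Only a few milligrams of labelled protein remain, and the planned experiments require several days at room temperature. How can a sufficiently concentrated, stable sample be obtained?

The likeliest fix is more salt or an additive, introduced while the protein is dilute, followed by gentler concentration. Also consider stopping at 0.3 mM, which is enough for most backbone experiments on a small protein with a cryoprobe.

1. Screen buffers in drops of a few microlitres, using unlabelled protein if possible. Try 150 and 300 mM NaCl, and 50 mM each of arginine and glutamate, which costs less sensitivity but may need to be deuterated for side-chain work.
2. Check the pI. If it is within a unit of 6.5, move the pH away, preferably downwards to slow amide exchange.
3. Spin for five minutes at a time at about 2,000 g, mixing between spins, because protein accumulates at the membrane. If this alone prevents clouding, the concentrator was responsible.
4. Add 2 to 5 mM DTT if there are free cysteines. Dimers on a nonreducing gel of the precipitate would point to oxidation.

Hold a small aliquot in the best condition at room temperature for several days, then spin it and remeasure the concentration before committing the rest. Use a Shigemi tube with about 300 µl, adding 0.02% azide. If the protein still deteriorates, use nonuniform sampling to shorten the experiments and run an HSQC between them. Keep the supernatant from cloudy samples, as it is often usable.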